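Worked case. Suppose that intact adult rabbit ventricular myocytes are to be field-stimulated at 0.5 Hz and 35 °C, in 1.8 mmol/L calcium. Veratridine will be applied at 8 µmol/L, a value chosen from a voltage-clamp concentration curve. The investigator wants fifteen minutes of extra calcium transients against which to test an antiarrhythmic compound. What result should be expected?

The curve describes how much of a target is modified, whereas the experiment depends on when a system becomes unstable. These can lie far apart if the system stores up small changes, because its threshold may be crossed while most of the target remains untouched.

In a beating myocyte, the stored quantity is probably sodium, admitted by a few channels that stay open and then exchanged for calcium. Whole-cell clamp largely prevents this buildup. In paced adult mouse cells, about 20 nmol/L veratridine can cause unpaced transients within minutes, and higher doses cause irreversible overload. Rabbit cells have the same basic machinery, so we should suspect that 8 µmol/L will produce hypercontracture and leave nothing for the compound to rescue.

The rabbit threshold cannot be deduced, however. The mouse figure is itself provisional, and species, temperature, bath calcium and pacing rate may all shift it. Settle the matter by titrating under the intended conditions. Select cells with no spontaneous activity, apply about 20 nmol/L for several minutes, and record continuously at 20 Hz or faster. Count peaks that coincide with no stimulus. Step upward gently if there are none, and downward if hypercontracture develops, until a concentration sustains extra events in cells that last all fifteen minutes.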